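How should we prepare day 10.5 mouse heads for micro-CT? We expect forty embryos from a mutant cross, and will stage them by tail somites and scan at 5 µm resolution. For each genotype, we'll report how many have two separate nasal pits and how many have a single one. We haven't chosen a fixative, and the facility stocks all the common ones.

Resolution is the usual concern, but 5 µm is ample for pits many times that width. You will also be judging living anatomy from treated tissue, and treatment can change its dimensions, much as resin embedding narrows the spacing between muscle filaments. To mislead you, however, that change must enter your result. Yours is a count, and a smaller head with two pits still has two.

Bouin's can cut linear head size by 26–27%, against 2–8% for formaldehyde–glutaraldehyde, which can still distort in air. Results vary by lab, so in a project on living size you would check the rough correction, division by 0.735, against fresh embryos. For this count, use routine overnight 4% formaldehyde and 3.5 hours in Bouin's, then scan and score without correction.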